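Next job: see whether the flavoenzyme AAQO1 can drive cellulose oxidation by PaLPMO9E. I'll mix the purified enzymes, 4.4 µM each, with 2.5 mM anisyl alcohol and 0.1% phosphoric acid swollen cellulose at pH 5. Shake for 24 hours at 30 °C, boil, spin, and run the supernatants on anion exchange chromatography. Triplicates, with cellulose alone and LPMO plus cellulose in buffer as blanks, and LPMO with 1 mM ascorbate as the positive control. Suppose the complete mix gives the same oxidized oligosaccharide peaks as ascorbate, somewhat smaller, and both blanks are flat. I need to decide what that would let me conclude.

This assay was built around LPMOs acting on accessible cellulose with a small reductant, and it relies on the enzyme releasing soluble oxidized fragments that survive workup and can be recognized on the column. Your swollen cellulose is the standard substrate, and the ascorbate control shows that PaLPMO9E gives detectable products through the same boiling and chromatography. What is new is the electron supply, so the question is whether either added component could produce those peaks some other way.

Your blanks don't test anisyl alcohol with the LPMO, and many aromatic compounds do fuel these enzymes. Those, however, are generally easily oxidized phenols. Anisyl alcohol has a methoxy group in place of the phenolic hydroxyl and is a very poor copper reductant. An impurity would have to sustain turnover approaching that from 1 mM ascorbate, which is unlikely with clean reagent.

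The assay also assumes that the partner doesn't make oxidized sugars itself. That is a real concern with cellobiose dehydrogenase, but AAQO1 oxidizes aromatic alcohols and has no expected activity on cellulose. It may make some hydrogen peroxide, but nonspecific peroxide chemistry at pH 5 and 30 °C is unlikely to reproduce the LPMO's product pattern at comparable intensity. Peroxide could instead help the LPMO once its copper is reduced, which bears on the mechanism while leaving AAQO1 as the driver.

You could reasonably conclude that AAQO1, supplied with anisyl alcohol, supports oxidative cellulose cleavage by PaLPMO9E without ascorbate. Tubes omitting each enzyme in turn from the complete mix would document that, and I would expect both to be essentially flat. The result would not distinguish direct electron transfer from transfer through a diffusible species, and the somewhat smaller peaks mean only that less soluble product accumulated by 24 hours, since a single endpoint doesn't give relative rates.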